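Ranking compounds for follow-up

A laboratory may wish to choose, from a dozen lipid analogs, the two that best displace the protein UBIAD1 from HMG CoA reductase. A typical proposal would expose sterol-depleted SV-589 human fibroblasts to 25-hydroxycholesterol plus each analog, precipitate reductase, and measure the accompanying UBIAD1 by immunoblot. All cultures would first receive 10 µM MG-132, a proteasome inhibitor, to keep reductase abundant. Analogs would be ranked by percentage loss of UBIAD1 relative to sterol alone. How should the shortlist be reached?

A ranking depends on a reference signal well above background, so begin by removing MG-132 from the design. In sterol-treated SV-589 fibroblasts, the inhibitor itself depresses UBIAD1 recovery, despite preserving reductase and enhancing recovery of its partner Insig-1. Starting from a weakened band leaves less room to distinguish moderate displacement from strong displacement.

Treat equal numbers of depleted cells with 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C, together with an analog or its solvent. Keep geranylgeraniol, a lipid that inhibits UBIAD1 binding at 10–20 µM, out of the reference dishes. Prepare cold 1% digitonin lysates, precipitate with anti-reductase antibody and control IgG, and blot inputs and precipitates for both proteins.

Subtract the IgG background from each UBIAD1 signal. The percentage loss is then 100 × (1 − analog signal ÷ reference signal). Read the reductase bands alongside these values, since an analog that removes the enzyme can lower UBIAD1 recovery without displacing anything.

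Advance the two analogs that reproducibly remove the most UBIAD1 while leaving reductase recovery comparable to the reference.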